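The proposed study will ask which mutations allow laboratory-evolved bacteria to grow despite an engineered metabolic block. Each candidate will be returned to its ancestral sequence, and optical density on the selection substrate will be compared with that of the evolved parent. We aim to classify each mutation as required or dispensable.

Classification will take preculture history into account. Exposure to the test substrate before the assay can let revertants grow through new mutations, despite washing. This is known for serA in one glycerol-evolved E. coli Δeno background, where replacing glycerol with xylose in the succinate-supplemented preculture prevents it.

For our strains, we will first evaluate a replacement substrate entering on the same side of the block. Parent and revertant colonies will each be precultured both ways, washed, and plated in known numbers on test-substrate-only and permissive media. The replacement will be adopted if it eliminates early revertant colonies without compromising revertant viability or parental growth. Standard precultures will remain acceptable wherever revertants reliably stay flat afterward.

About eight independent cultures per revertant will then be followed for a minimum of five days, with supplemented viability controls. Curves will not be averaged. Every growing revertant will have its restored gene sequenced in full, and erratic growth will be treated as suspected suppression.

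We will score a mutation as dispensable only after uniform growth without new mutations, and as required when viable revertants fail to grow beside a growing parent.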